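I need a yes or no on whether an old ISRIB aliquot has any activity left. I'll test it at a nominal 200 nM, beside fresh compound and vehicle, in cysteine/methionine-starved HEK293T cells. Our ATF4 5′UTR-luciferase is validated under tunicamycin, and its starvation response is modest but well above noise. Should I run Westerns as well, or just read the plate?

You're taking a proxy outside the setting where it was checked, which can distort the apparent size of an effect. That may well happen here. In starved cells, ISRIB can return this reporter to baseline with ATF4 protein only partly reduced, probably owing in some measure to the limited induction.

To mislead you, though, that gap would have to enter your conclusion, as it would in a claim about how much ATF4 remains. You're asking only whether the aliquot does anything. An inert one will behave like vehicle, and one that lowers induction is active whether the protein falls partway or all the way.

Just read the plate. Use your usual replicates, and answer yes if the old aliquot, like the fresh one, gives clearly less signal than vehicle.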